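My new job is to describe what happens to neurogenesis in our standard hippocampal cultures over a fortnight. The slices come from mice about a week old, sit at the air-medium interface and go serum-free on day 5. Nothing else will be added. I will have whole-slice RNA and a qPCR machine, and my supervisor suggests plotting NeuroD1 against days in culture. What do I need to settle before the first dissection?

The target has to change. NeuroD1 would give me a nearly horizontal line, even though these slices lose around ninety percent of their granule cell production in week one.

Why does it stay up? Perhaps cells maturing in culture never turn it off. Or perhaps mature neurons ordinarily hold enough transcript to drown out the progenitors, which would make bulk NeuroD1 suspect in fresh hippocampus too. Neither account is established, and comparing transcripts with cell counts would not choose between them. Both leave me needing a different marker.

Doublecortin (DCX) does fall here. I must freeze slices straight after cutting for day 0, because a later baseline misses much of the change. Further harvests go around days 3, 7 and 15, in replicate pools of four to six slices. I expect about half the starting level by day 3 and a quarter later, which understates the real loss. Fresh age-matched tissue will help separate culture effects from maturation.

I will plot DCX over ribosomal protein S12, relative to day 0, as a direction of change, and count newborn cells for any future treatment comparison.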